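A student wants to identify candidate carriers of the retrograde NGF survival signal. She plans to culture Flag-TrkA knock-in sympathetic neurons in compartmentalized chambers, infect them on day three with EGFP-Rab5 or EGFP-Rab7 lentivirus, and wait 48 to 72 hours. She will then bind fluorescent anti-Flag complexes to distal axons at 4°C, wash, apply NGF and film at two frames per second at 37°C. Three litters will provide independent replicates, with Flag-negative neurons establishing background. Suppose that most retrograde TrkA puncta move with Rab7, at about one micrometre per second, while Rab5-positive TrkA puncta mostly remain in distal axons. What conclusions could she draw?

Let's start with what differs between our two sets of neurons. Each overexpresses a different Rab, so any perturbation need not cancel. Extra Rab5 could hold cargo in early endosomes, while extra Rab7 could hasten maturation, and Flag-negative neurons would reveal neither.

How much would that matter? To create this pattern, the markers would have to reassign most TrkA to a different carrier. These are wild-type Rabs, which at moderate expression usually label their compartments without blocking them. We also see transport at a normal dynein-driven speed, and the pattern fits ordinary Rab5-to-Rab7 maturation. Some change in kinetics is plausible, but wholesale rerouting is unlikely. Comparing TrkA flux with that in uninfected neurons would be an easy check.

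We might also worry that the tagged Rabs weaken survival signalling. She is measuring which compartments move the receptor, however, so a modest loss of signalling would not undo her shortlist.

She can conclude that Rab7-positive, late endosome-like compartments carry most of the observed retrograde TrkA and are the leading candidate carriers, while Rab5 endosomes probably act at an earlier, local step. Showing that they deliver the survival signal would then require evidence of active TrkA on them and a test of survival when their transport is disrupted.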